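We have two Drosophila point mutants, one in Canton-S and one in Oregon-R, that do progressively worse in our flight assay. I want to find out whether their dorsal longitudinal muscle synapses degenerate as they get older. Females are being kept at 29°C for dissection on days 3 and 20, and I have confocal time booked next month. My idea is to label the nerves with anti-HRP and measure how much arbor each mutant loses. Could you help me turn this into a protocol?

Build the experiment around the share of boutons that keep their synaptic proteins. HRP outlines neuronal membrane even where synapses have deteriorated, and mutants like yours often have unchanged or longer arbors in old age. A search for lost length could pass both lines as healthy.

1. Age Canton-S and Oregon-R females beside the mutants, and test flight in all four genotypes on both days.
2. Stain every group for HRP, Synapsin on the presynaptic side and dPak on the postsynaptic side. Leave the primary antibodies on for 48 hours at 4°C.
3. Sample an identical volume each time, because deeper stacks capture more neurite. Start at the anterior surface of fiber D, always in the same region, and take thirty 1 µm slices at 63× with 2.5× zoom.
4. Display only HRP while tracing branches and marking boutons. Selecting them by Synapsin would exclude the very ones that have lost it.
5. Fix a threshold for each marker from young controls and apply it throughout. For every fly, calculate 100 × positive boutons / all boutons. These two percentages are your primary outcomes.
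6. Obtain density as 1,000 × boutons / length in µm. Give the raw counts as well, since extra length dilutes density without any bouton disappearing.
7. Compare each mutant with its own background through a genotype-by-age interaction, using two-sided tests for length. A control strain can itself lengthen and lose density, leaving the markers to distinguish it from the mutant.

If marker retention falls further in a mutant than in its background, you have support for a maintenance defect, even with a growing arbor. Read that alongside the flight scores, because markers can decline without clear flight impairment. Any growth might be compensatory sprouting, but that explanation is untested.

These expectations rest on few animals and single alleles, and some genotypes do shorten. Use your first batch as a pilot to learn the direction and size of the changes, and set your sample size from it.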